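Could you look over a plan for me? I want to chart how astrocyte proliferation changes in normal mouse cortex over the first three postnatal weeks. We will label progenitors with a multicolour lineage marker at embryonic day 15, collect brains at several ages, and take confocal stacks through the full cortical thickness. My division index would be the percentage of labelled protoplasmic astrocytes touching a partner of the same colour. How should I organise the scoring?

Your series runs past postnatal day 7 (P7), when clone growth levels off but touching sisters remain common. About a fifth of labelled protoplasmic astrocytes sit in these doublets from P4 to P21, and they occur at every depth. Your index would inflate late proliferation and conceal that recently divided pairs lie mostly in the upper layers.

Base the curve on a proliferation marker. Inject EdU 24 or 48 hours before fixation, keeping the interval constant across ages, or stain for Ki67. For each animal, divide marker-positive labelled astrocytes by all labelled astrocytes, scoring upper and lower layers separately.

You can still score the pairs. Accept cells as sisters if they share a colour combination found in under 2% of labelled astrocytes and lie within 600 µm. Call them a doublet below a stated distance, such as the mean nuclear size of about 6 µm. Some sisters probably stall beside each other, although certain doublets could be one cell with two nuclei.

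Plot the marker fraction as proliferation, and give doublets their own panel describing spatial arrangement.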